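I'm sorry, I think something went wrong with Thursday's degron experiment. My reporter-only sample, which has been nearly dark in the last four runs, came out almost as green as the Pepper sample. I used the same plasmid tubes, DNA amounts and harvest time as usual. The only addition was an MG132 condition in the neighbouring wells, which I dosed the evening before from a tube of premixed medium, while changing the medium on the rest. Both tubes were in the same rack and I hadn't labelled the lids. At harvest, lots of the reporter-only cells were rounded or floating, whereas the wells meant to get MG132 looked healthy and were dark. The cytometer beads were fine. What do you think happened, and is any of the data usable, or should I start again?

Most likely the two tubes were swapped, so your reporter-only cells got the MG132. Blocking the proteasome lets the tDeg reporter accumulate without Pepper, and overnight treatment makes cells round up and detach. The intended MG132 wells being dark and healthy is the other half of the same swap. It's an easy slip, and nothing here suggests a problem with your plasmids or cytometer.

I'd repeat the experiment and leave Thursday's numbers out of any fold activation or replicate averages. The Pepper wells may have received the same medium, so check any notes or images for rounding there too. Keep the files, marked as a suspected swap, because they do suggest that the reporter responds to proteasome inhibition.

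For the repeat, use fresh medium and the same plasmids, with untransfected cells, reporter alone, reporter plus Pepper, and reporter plus MG132. Try 10 µM MG132 for 4 to 6 hours, which is much gentler than overnight, and give the others matching DMSO. Gate on live single cells. Label lids and sides before filling, and finish the ordinary medium changes before bringing the drug into the hood.

Dark reporter-only wells and green MG132 wells will settle it. Only if the untreated reporter is bright again would I try a fresh plasmid aliquot and check the old one for Pepper contamination.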